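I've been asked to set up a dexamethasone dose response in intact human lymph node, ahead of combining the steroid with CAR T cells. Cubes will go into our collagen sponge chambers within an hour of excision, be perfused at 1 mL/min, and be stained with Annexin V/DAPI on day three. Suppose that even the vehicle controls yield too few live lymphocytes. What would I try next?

Most people would blame deterioration in transit, but under an hour leaves little time for that.

I'm more struck by the three days of liquid moving past cells that normally come and go. A support can keep a piece of tissue in position while its mobile inhabitants drift away. Sponges have this weakness with tonsil, and I'd expect it with lymph node too: lymphocytes escape, probably because they're so lightly tethered, and viability drops. I'd be fitting a curve to an ailing remnant, and background death could hide the steroid's effect. I could try cytokines or basement membrane extract, but neither has shown a viability benefit here.

So the mount is what I'll change, preferably before spending a specimen on sponges. Four 3 mm cubes go into 300 µL of 0.5% agarose at 40 °C. Once set, the gel sits between the adaptors with 10 mL of medium, and the pump stays on. Day-three viability should be close to that of the donor's fresh pieces. The evidence is from one laboratory, so I'll check this and count what fraction of the cells ends up in the medium.

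Will I have to unwrap the tissue for the CAR T stage? Pore size would say so, yet a few do get in, by an unknown route, and measurably reduce live B cells. I'll leave it embedded, add them at 24 hours alongside an untransduced control, and harvest 48 hours later.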